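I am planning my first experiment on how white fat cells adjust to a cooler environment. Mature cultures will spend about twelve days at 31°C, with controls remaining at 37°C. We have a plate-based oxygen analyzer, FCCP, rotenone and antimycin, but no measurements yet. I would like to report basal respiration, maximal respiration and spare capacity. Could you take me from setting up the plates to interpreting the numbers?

The standard protocol reads everything at 37°C, which can make a real gain in capacity vanish. Expect adapted cells to have around 2.5 times the control basal rate at either assay temperature. Their higher maximum, though, may show only at 31°C. Warming seems to drive them close to their ceiling while also speeding up the controls.

1. **Build in four conditions.** Measure adapted and control cells alongside each other at 31°C, and do the same at 37°C. This choice matters most.
2. **Arrange shared plates.** Culture cut plate halves in separate incubators and rejoin them for the assay. Replating onto adhesive-coated wells, inverted overnight, gives better control of cell numbers but risks dedifferentiation.
3. **Equilibrate the cells.** Allow about 90 minutes without CO2 at the intended assay temperature.
4. **Set the FCCP dose.** Begin with 1 µM and titrate in every condition as a precaution.
5. **Collect the rates.** Record initial, peak FCCP and rotenone/antimycin readings. Normalize to DNA, since cell numbers drift over long culture.
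6. **Calculate well by well.** Basal equals initial minus inhibitor-resistant respiration, maximal equals peak minus inhibitor-resistant respiration, and spare equals maximal minus basal. Avoid a pooled background, because it can be higher in adapted cells at 31°C.
7. **Compare within each assay temperature.** Test the interaction of culture and assay temperature separately for each parameter. Suspect masking if basal divided by maximal approaches one in warmed cells.
8. **Seek independent support.** Measure the mitochondrial-to-nuclear DNA ratio, ADP-stimulated respiration in isolated mitochondria, and respiratory complex subunits. Increases would support added capacity.

Should you obtain only 37°C data with similar maxima, report the basal change, explain the possible masking, and leave capacity and reserve open.

This advice rests on one laboratory's cultured mouse adipocytes, so establish the effect's size in yours. It does not cover brief cooling or UCP1-driven thermogenesis.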